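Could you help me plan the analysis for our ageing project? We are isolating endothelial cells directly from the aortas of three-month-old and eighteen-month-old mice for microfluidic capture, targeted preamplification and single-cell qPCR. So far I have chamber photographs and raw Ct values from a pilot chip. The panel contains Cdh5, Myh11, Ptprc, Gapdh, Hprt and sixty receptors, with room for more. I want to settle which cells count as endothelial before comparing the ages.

The decision that matters most is how you treat Myh11. Aortic endothelial cells can all show a little after preamplification, so the usual practice of rejecting any positive cell could cost you the whole population. Judge its level against real smooth muscle.

1. Collect smooth muscle cells from the same aortas at both ages. Add Gpr116, Eltd1, Lgr6 and Mrgprf to the panel.
2. Use intron-spanning assays, since genomic DNA in the lysate can otherwise give signals in every cell type.
3. Keep photographed single cells that express Gapdh and Hprt.
4. Calculate expression as 2^(LoD − Ct). The detection limit, LoD, is typically 24. Set undetected reactions to zero.
5. Plot each foreign marker in candidates and reference cells before excluding anything. Weak signal in nearly all candidates calls for a quantitative threshold. A few at reference strength are likely contaminants or doublets.
6. If Myh11 is widespread, start with the midpoint between the two populations' median Ct values, provided it sits in a clear gap. There is no universal value. Keep Cdh5-positive cells with a Myh11 Ct above it or no signal, and mark overlapping cells as ambiguous.
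7. Verify both lineages independently. Retained cells should generally express endothelial Gpr116 and Eltd1, while smooth muscle Lgr6 and Mrgprf should be low or absent. Suspect a doublet when both sets are strong.
8. Exclude on any Ptprc signal, as long as it lacks widespread background.
9. Count losses by marker and age, and investigate any rule that removes most candidates. Rerun the comparison with the cutoff one or two cycles either way, and distrust receptors that follow residual Myh11.
10. Revisit the thresholds if any animals have atherosclerosis, which lowers identity markers in both lineages.

The evidence for this background is thin, and it could reflect either transcription or carried-over RNA. Relax the filter only if your plots support it, and do not read low Myh11 alone as an age-related mesenchymal transition.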